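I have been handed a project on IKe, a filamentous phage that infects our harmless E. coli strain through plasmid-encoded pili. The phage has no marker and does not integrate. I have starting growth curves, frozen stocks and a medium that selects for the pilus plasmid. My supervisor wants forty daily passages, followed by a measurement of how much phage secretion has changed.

Before I can compare secretion, I need phage to survive to passage forty. My medium keeps the receptor plasmid, but nothing forces a daughter cell to keep IKe. With M13, plain dilution can leave most populations without phage within weeks, even when infection initially helps growth. Imperfect inheritance is the likely reason, although resistance might contribute.

I will therefore supply susceptible hosts at each passage. Every evening I will start uninfected ancestor from the freezer. Next morning, each well gets 196 µl medium, 2 µl evolving culture and 2 µl of hundredfold-diluted ancestor. The added share is A/(A + E), where A and E are ancestral and evolving cell numbers, each volume times density. Equal overnight densities give roughly 1%.

I cannot assume that amount suits IKe, so I will pilot zero, 0.1%, 1% and 10%, then use the smallest that works, in uninfected controls as well.

Every fifth passage, I will spot filtrates from all wells on ancestral lawns and examine negative cultures by PCR. Healthy growth will not count as evidence of infection.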